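Four days after a mouse heart attack, a fibroblast can contain the activation protein αSMA while its fluorescent reporter is still dark, probably because the reporter trails the protein. Sorting on fluorescence puts most activated cells in the negative tube, weakening comparisons however many hearts are sorted.

Small tracer injections meant to label cortical neurons projecting to lower brain regions also leave a consistent gap: they miss the earliest-born group. Assigning all unlabelled cells to another class can invert the apparent order of birth. In both cases, repetition reproduces the same incomplete coverage.

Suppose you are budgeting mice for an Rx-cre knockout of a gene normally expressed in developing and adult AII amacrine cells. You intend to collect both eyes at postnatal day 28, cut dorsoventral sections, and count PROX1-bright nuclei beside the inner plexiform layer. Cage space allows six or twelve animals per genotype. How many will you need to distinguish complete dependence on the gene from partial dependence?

Any such calculation presumes that the tool reaches all the tissue sampled. Cells it misses create a bias that replication cannot average away. Here, unrecombined cells get counted as mutant, like activated fibroblasts counted as negative, and twelve mice could simply give a more precise underestimate.

As with the tracer, the gaps are uneven. Rx-cre can recombine completely in nasal retina while leaving mosaics along the dorsoventral plane. This rests on limited observation, so settle sampling before numbers.

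1. Mark orientation before removing eyes, and record their side.
2. Stain pilot wholemounts for the target protein. Follow your own deletion map if it differs.
3. Cut one eye nasotemporally through the optic nerve head. Wholemount the other, keeping quadrant counts separate.
4. Co-stain remaining AII cells for the protein. Only negative cells show persistence without it.
5. Make nasal retina the primary comparison, match control eccentricity, and calculate animal numbers from the between-mouse variation in those counts.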